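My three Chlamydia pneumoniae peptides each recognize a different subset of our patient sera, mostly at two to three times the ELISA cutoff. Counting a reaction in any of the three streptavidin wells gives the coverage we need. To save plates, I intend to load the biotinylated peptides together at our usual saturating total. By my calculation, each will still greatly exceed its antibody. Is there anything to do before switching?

Pooling on the strength of antigen excess overlooks spacing. Unlike neighbors probably prevent antibodies from gripping with both arms, so a pool typically reads below the serum's best peptide. Strong reactions usually survive, but with modest ones like yours, a quarter of positives could disappear.

Experience with small pools varies by laboratory, so measure yours. Run pooled and separate wells on the same sera with identical reagents, subtract each serum's no-peptide background, and give the pool its own cutoff from negatives. If too many positives vanish at matched specificity, retain three wells or find stronger epitopes.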